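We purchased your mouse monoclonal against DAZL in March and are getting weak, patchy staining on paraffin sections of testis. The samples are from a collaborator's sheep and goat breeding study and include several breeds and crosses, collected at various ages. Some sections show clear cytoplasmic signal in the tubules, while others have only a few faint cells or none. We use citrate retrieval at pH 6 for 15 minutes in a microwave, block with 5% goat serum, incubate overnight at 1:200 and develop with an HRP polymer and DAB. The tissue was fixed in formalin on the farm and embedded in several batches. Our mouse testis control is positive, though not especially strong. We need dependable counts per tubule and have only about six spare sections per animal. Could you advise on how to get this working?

The likeliest cause is uneven formalin fixation combined with insufficient retrieval. Your modest mouse signal suggests the protocol has room to improve, although age may explain some of the sparse sections.

1. Sort the existing slides by age and embedding batch before using more. Differences between batches at the same age suggest processing. Young animals normally have few germ cells, which may stain weakly, so check the counterstain to see whether unstained germ cells are present.

2. Strengthen retrieval first. Using mouse testis and a plentiful adult ram and buck block, perhaps from an abattoir, compare your citrate method with Tris-EDTA at pH 9 for 20 minutes at 95 to 98°C, followed by 20 minutes of cooling. A steamer or pressure cooker heats more evenly than a microwave. Use charged slides to limit lifting.

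3. Titrate the antibody at 1:50, 1:100 and 1:200 overnight at 4°C on the same practice tissue, with a fixed DAB time. Include a control without primary, since anti-mouse polymers can bind ruminant immunoglobulin.

4. Ask about fixation times and sample sizes. Prolonged fixation often responds to stronger retrieval. Good edges with poorly preserved centers indicate underfixation, which retrieval cannot repair, so exclude those areas by a consistent rule.

5. Check species reactivity. If well-fixed adults of one species remain weak while the mouse improves, the epitope may differ. Send us the lot number and images so we can check the immunogen and validation data. Breed differences are much less likely.

Once conditions are settled, use two sections per animal for DAZL, one for hematoxylin and eosin, and one for DDX4 (Vasa), leaving two in reserve. DDX4 is also your fallback if DAZL remains uneven, though the stages labeled differ somewhat.

Count at least 50 round tubule profiles per animal, blind to breed, with the same positive control in every run. Accept a zero only when morphology or the second marker agrees.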